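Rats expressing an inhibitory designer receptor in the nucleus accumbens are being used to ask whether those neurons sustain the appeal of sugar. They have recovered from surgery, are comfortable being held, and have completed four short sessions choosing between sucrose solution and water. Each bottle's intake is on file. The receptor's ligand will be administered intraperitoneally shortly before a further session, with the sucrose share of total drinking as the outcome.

Begin with what fills the denominator. The share equals 1/(1 + water/sucrose), so it depends only on the ratio of the volumes. Multiplying water by five therefore has exactly the same effect as cutting sucrose to a fifth. When animals normally take little water, a modest extra drink can resemble a collapse in reward.

Now split test-day water into ordinary drinking, drinking caused by the ligand, and drinking caused by being injected. In well-handled mice, the third term can dwarf the first while sucrose holds steady. Whether rats behave likewise needs checking. Estimate that term by subtracting uninjected water intake from intake after vehicle, correcting both for drip.

If it is positive, reduce it through familiarity. Give vehicle before sessions on consecutive days through to ligand day, since limited mouse evidence suggests that the response outlasts alternate-day dosing but wanes with daily dosing. Wait until post-injection water and preference regain their original ranges, provisionally for three sessions in a row. Use these as baseline, retain vehicle controls, and inspect each bottle before attributing a smaller share to the neurons.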